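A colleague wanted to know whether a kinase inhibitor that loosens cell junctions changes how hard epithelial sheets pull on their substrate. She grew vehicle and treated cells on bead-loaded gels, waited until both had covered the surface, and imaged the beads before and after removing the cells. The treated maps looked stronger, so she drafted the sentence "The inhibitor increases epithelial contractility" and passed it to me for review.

The sentence goes beyond her data. Control traction can fall nearly threefold between about 80% coverage and closure. Treated cells that stay at an intermediate level would look weaker before closure and stronger afterward, however carefully coverage was matched. Evidence for this reversal is narrow, so she should test it in her own cells.

I recommended running vehicle and inhibitor together at both coverages, adjusting seeding to keep culture time and exposure equal. Two or three gels per condition in at least three independent experiments is a reasonable start. She should average root mean square traction, T, over cell-covered area by gel and then by experiment. Next she should calculate E = ln(T_treated / T_control) at each coverage and put a confidence interval on E_closed − E_80%.

Above all, she should plot absolute traction against coverage to see which group moves. If only controls fall, her finding is that treated cells lack the drop at closure. Meanwhile, she can report higher traction in closed monolayers, adding that the direction may differ at other coverages.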